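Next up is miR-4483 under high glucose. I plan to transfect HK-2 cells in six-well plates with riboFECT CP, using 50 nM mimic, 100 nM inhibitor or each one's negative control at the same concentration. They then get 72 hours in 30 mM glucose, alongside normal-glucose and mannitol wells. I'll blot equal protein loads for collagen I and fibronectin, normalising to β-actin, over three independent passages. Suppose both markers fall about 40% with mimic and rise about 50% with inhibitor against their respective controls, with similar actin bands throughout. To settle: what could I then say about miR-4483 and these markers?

A mimic loads extra miR-4483 into the cell's silencing machinery and strengthens repression of its targets. An inhibitor binds the cell's own miR-4483 and relieves that repression. The mimic therefore tests whether more of the microRNA can move the markers, while the inhibitor tests whether the amount already present is holding them down. Seventy-two hours is a reasonable interval for either effect to show at the protein level.

Could transfection itself move the markers? Delivery reagent and 50–100 nM oligonucleotide can stress cells, and a mimic can reach levels far above the natural ones. However, each treatment is compared with its own negative control at the same concentration and in the same glucose, so those general burdens are shared. The inhibitor also gives the opposite result without overloading the cells with the microRNA. For sequence-specific side effects to explain this, two different reagents would each have to shift both markers in just the predicted directions, which is unlikely. Equal protein loads and similar actin bands also argue against the changes coming from normalisation.

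So, with the pattern holding over three passages, I could say that miR-4483 negatively regulates collagen I and fibronectin protein levels in HK-2 cells under high glucose. Raising it lowers both by about 40%, and blocking it raises both by about 50%, which indicates that endogenous miR-4483 restrains these fibrotic markers. The wording covers either direct or indirect regulation, since the blots do not identify the transcript it binds.

I'll report each effect against its matched control, showing the three passages as individual points with their spread. The normal-glucose and mannitol wells will show how much the markers rise with glucose itself, and so how far the mimic brings them back towards baseline.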